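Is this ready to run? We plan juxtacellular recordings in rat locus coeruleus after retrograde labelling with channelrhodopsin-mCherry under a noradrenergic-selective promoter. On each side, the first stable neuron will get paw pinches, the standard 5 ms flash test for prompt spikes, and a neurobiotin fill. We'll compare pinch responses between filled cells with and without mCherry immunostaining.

A test that only crisp responders pass can skew a sample, much as keeping only beads that trace clear circles discards working molecular motors. In this nucleus, weakly expressing cells may need 0.1–1 s of light, so brief flashes can miss a third or more of excitable units. Findings vary among labs, and you should check that whenever light responses decide the labels.

For the bias to arise, though, failing the test must remove or reassign a cell. You fill the first stable neuron regardless, and staining determines its group. A sluggish responder is therefore examined exactly as a prompt one is. Go ahead with the standard flashes as planned.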